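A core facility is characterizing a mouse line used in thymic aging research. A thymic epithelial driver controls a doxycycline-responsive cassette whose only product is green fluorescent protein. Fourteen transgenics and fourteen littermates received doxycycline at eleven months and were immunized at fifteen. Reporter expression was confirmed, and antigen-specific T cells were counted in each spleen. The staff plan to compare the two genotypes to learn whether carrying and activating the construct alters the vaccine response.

Question 1. When would a simple genotype comparison understate an immune benefit in aged, induced mice?

Answer. It would do so when the induced gene is Myc and the benefit depends on the thymus growing back. Only around a third of such animals may regrow it, although the others express the reporter just as well. Investigators then need at least threefold more transgenics, ultrasound calibrated to cell counts before immunization, and separate analysis of enlarged, unenlarged and control mice.

Question 2. Does that reasoning apply to the facility's animals?

Answer. It does not, because their cassette makes only a fluorescent protein. The age, tissue and dosing schedule resemble a regeneration experiment, but nothing here drives the thymus to grow. There is no mixture of regrown and involuted organs to separate, and genotype is exactly the exposure being asked about.

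Question 3. How should the staff proceed?

Answer. They should carry out their planned comparison of all fourteen transgenics with all fourteen littermates, for example using Welch's t-test on log counts. They should report the ratio and its confidence interval, which shows how large an effect of the construct remains plausible. No imaging screen is needed.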